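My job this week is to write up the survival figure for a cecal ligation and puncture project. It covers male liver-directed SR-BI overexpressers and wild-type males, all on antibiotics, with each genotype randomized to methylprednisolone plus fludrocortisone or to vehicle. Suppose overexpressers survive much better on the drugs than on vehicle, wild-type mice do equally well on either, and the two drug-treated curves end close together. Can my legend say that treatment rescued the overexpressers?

These males mount a blunted corticosterone response to sepsis, so a benefit makes sense. When would converging curves fool me? They would if steroids had dragged the controls down, as hydrocortisone does to the littermates of adrenal-specific SR-BI knockouts. With treated groups alone, I couldn't tell.

Here, though, each genotype has its own vehicle arm. Overexpressers improve against theirs, and wild-type survival holds steady, so the gap closes because the overexpressers do better. The ordinary reading is right. I'll plot all four curves and write "rescued" in the legend.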